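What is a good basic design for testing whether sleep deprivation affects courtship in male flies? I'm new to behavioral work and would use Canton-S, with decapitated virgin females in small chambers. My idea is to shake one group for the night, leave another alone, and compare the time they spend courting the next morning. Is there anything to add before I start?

Lengthen the shaking to 16 hours. With ZT0 as lights-on and ZT12 as lights-off, your ZT12-ZT0 plan leaves courtship roughly intact, so you could wrongly decide that sleep loss has no effect. The same duration at ZT16-ZT4 does reduce it, for unknown reasons, and 16 hours produces a severe deficit.

You should also add a group that is shaken just as much over a shorter period, ending at the same time. That gives you three groups:

- Deprived males get about 15 seconds of shaking per minute over ZT12-ZT4.
- Shaking controls get 30 seconds per minute over ZT20-ZT4.
- Undisturbed males get none.

The shaking controls lose less sleep, don't rebound and court much more than the deprived males, which rules out total shaking as the explanation. If you later want to pin the deficit on sleep loss alone, add a non-mechanical deprivation method, because a longer disturbance could also be stressful or tiring.

Test all three groups together about 30 minutes after the shakers stop. Score 10 minutes of courtship, and measure walking as well, since the deprived males will be slower.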